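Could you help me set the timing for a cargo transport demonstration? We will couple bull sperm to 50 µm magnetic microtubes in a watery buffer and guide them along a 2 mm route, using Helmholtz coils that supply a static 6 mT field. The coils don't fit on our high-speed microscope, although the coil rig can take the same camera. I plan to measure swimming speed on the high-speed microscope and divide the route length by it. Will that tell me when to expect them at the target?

Move the camera to the coil rig and measure there, because a steering field can change speed as well as direction. Bull sperm in 20 µm caps, swimming in a watery medium near a permanent magnet, move about 1.6 times as fast along their paths at 5–10 mT, possibly because the field limits the head's sideways turning and so reshapes the beat. A field-free value falls about 40% short for them. Your tubes and coils could give a different response, so find out what it is before setting the clock.

1. Load the demonstration chamber with your usual buffer, and keep its temperature steady while the coils run.
2. Follow about ten swimmers, recording each with the coils off, at 6 mT, and off again. The last recording helps you separate a field effect from a cell that is tiring.
3. Film for three seconds at 500 frames per second in each condition. Smooth the positions over about 0.1 seconds, and divide the smoothed path length by the elapsed time.
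4. Obtain beat frequency from flagellar curvature, and divide path speed by it to get distance per beat. Compare both across conditions. Capped cells gain their speed by going farther on each beat, with no noticeable shift in frequency, so a steady beat cannot show that speed is steady.
5. Measure how far each swimmer advances toward the target per second. A faster path need not be a straighter one.
6. For each cell, divide the speed at 6 mT by the mean of its two coil-off speeds.

If you need a path speed for planning before the camera is moved, pencil in 1.6 times the field-free value, and erase that factor if the ratios come out near one. For the demonstration itself, set the expected arrival time to 2 mm divided by the rate of advance measured at 6 mT.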